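Dear colleague,

Things can be happening and still fail to show, if showing takes an additional step.

Fly geneticists judge where a gene-silencing driver acts by the glow of a reporter. In the ovary, certain support cells never visibly light up, yet lose the targeted protein anyway. Probably a trickle of activity is enough for silencing but too little for fluorescence.

Hormone researchers look for an enzyme in young brain organoids by collecting its product from the medium. They can find none, although broken-up tissue makes it readily. Possibly intact cells keep or degrade the product. Both groups get a false blank, and that brings me to your experiment.

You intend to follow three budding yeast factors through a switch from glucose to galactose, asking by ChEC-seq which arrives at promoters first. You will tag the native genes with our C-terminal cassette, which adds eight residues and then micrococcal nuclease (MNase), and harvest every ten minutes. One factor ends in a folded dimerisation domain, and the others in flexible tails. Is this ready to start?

Arrival, too, shows only through an additional step. As the reporter must become bright and the hormone must escape, your nuclease must reach DNA. The dimerisation domain might prevent it, so the factor that comes first could appear never to come at all.

Please change the cassette before starting. A linker of eight residues can leave a fusion without detectable cuts, probably when its terminus sits far from DNA, and offers no guaranteed sharpening in return. Add 3×FLAG and a few joining residues before MNase, for about 33 in total. Should you want orientation, seek it by choosing which end to tag. Confirm cutting at known sites, digest each harvest for about 30 seconds, and require independent evidence for poor-motif peaks that emerge only with longer digestion.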